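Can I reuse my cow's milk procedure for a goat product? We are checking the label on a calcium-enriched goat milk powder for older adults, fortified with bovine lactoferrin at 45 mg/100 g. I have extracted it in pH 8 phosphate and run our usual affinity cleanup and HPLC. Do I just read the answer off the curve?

The added calcium stands out, because it can inhibit capture on heparin without affecting your curve. Your buffer may be fine, but laboratories' results are mixed, so first spike the powder, extract twice with warm buffer and subtract the unspiked result.

Should recovery miss 90%, switch to phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Use all four at pH 6.0, as recovery slips towards 8. Your content is below 100 mg/100 g, so consider two or three extractions. The recipe has single-laboratory support, so validate it with spikes in your goat powder.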